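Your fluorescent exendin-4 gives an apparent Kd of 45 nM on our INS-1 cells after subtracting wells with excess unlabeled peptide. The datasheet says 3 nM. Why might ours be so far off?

My best bet is that the assay is measuring uptake as well as binding, particularly if you incubate live cells at 37 °C. GLP-1R internalizes within minutes of binding exendin-4, and because unlabeled peptide blocks that too, subtraction won't correct it. Try 4 °C for three to four hours, checking that a low concentration has reached a plateau.

Next, your free concentration may be lower than you think. Dilute exendin sticks to plastic, which shifts the curve to the right. Use low-binding tubes and 0.1% BSA, dilute a fresh aliquot, and verify the stock by dye absorbance. Depletion by the cells is unlikely to explain a fifteenfold shift at ordinary densities.

The fit could also be responsible. If low nanomolar signal is buried in autofluorescence, the highest concentrations dominate, and small subtraction errors inflate the Kd. Look at your raw total and nonspecific curves first: if their difference never plateaus, 45 nM isn't a reliable estimate.

For the next run, use about twelve concentrations from 0.05 to 200 nM in triplicate, each with a matched well preblocked with 10 µM unlabeled exendin-4 or exendin(9-39). Wash quickly in ice-cold buffer, read immediately, and fit total and nonspecific binding together. Flow cytometry with a viability gate usually gives a better window than a plate reader. Run both temperatures side by side: improvement only in the cold points to trafficking, while improvement at both points to handling or fitting.

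If it stays near 45 nM, compare labeled and unlabeled exendin-4 in a cAMP assay. A much weaker labeled peptide suggests a damaged lot worth replacing. Weak responses to both suggest the cells, so try an earlier passage or a GLP-1R transfectant. Also check how the datasheet value was obtained, since membrane binding or a functional EC50 can differ severalfold from an intact-cell Kd.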